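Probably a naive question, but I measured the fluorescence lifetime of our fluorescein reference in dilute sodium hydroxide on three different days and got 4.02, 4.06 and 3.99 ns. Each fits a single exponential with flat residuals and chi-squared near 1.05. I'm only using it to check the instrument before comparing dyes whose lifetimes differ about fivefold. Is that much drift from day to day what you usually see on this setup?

That much variation is normal for a fluorescence lifetime instrument, although I don't have records for your particular setup. Your values average 4.02 ns with a standard deviation of about 0.035 ns, or just under 1%, and day-to-day scatter of 1 to 2% is typical. They also match the accepted value of about 4.0 to 4.1 ns for dilute alkaline fluorescein and show no trend suggesting drift.

With flat residuals and chi-squared near 1.05, the instrument has passed your check, and the scatter is negligible beside a fivefold difference. Go ahead with the dyes.

Since their lifetimes differ so much, choose the repetition rate for the longest-lived one, leaving about ten lifetimes between pulses so that it decays fully. Keep logging one fluorescein measurement per session, and investigate only if it repeatedly falls outside roughly 3.9 to 4.15 ns or the residuals develop structure.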